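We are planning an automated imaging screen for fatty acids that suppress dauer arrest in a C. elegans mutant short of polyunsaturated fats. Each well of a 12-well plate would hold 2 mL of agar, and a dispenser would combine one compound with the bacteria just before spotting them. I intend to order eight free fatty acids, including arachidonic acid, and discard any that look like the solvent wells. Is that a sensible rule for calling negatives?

That rule risks throwing out a real hit. Mixed into the food at 50 µM, arachidonic acid scores as inactive in daf-7;fat-3 worms, although methyl arachidonate reduces their dauer formation. A camera cannot recover a rescue that never took place. Your other seven lipids may also perform better as methyl esters.

Make 100 mM ester stocks in ethanol and have the dispenser mix 1 µL into each well's bacteria immediately before spotting. Over 2 mL of agar, that gives 50 µM. Put matched ethanol wells on every plate, along with a positive control. For daf-7;fat-3, use 90 nM Δ7-dafachronic acid, keep cholesterol at 13 µM, and image after 72 hours at 20°C.

Those control wells tell you that the arrest can be overcome, but they cannot vouch for delivery of the library. Before excluding a compound, vary its dose and look for it or its products in washed worms. Order the panel as methyl esters, and send the first-pass negatives for retesting.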